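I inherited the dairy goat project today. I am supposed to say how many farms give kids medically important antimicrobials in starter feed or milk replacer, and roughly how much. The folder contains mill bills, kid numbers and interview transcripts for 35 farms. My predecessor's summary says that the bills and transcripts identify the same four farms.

My first thought was that the interviews would catch anything bought outside the mills. But what if someone collected premix from the vet during a bout of scours? There would be no mill bill, and a few days of powder in milk might never come up in conversation. My folder would look exactly as it does now.

So four is my floor. In cattle, something like half the purchasing herds can be hidden this way, but that is too uncertain to use as a multiplier for goats.

I need prescriptions and sales from every practice these 35 farms use, including paper pads and older prescriptions still running. I will mark each prescription as delivered by a mill, sold by the vet or never bought, then check for deliveries without one. Any purchase or reported use puts a farm in my count. I will also phone back about outbreak treatments.

For grams, I will use kilograms fed × mg/kg ÷ 1000, checking whether kid numbers mean those present or those reared annually.

If I cannot get the records, I will write "at least four" and explain that direct veterinary supply could add more.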